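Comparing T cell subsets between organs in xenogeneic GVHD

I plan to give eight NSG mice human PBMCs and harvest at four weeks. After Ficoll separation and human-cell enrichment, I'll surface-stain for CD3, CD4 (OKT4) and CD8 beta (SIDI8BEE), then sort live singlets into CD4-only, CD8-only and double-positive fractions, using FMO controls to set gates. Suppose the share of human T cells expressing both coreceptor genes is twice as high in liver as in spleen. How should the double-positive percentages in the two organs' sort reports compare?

The liver reports should show roughly twice the double-positive percentage of the spleen reports, provided both are expressed as a share of live, single, human CD3-positive cells.

T cells that express both coreceptor genes will generally display both proteins, and your panel detects them directly. Staining CD8 beta identifies the CD8 alpha-beta heterodimer, so CD4 cells that have only induced CD8 alpha-alpha will stay in the CD4-only gate. Singlet gating removes most CD4–CD8 cell pairs, and the FMO controls account for fluorescence spreading into the double-positive region.

One might wonder about trogocytosis, since activated T cells can pick up membrane fragments from their neighbours, and an FMO control cannot distinguish borrowed protein from a cell's own. To erase a twofold difference, though, transfer would have to carry a number of cells across the gate comparable to the true double-positive population, or strongly favour the spleen. Borrowed protein usually amounts to a small fraction of the donor cell's surface level and is lost without continued transfer, so it tends to give a dim shoulder on the single-positive population. Cells making both coreceptors generally stain well beyond that. The best-established transfer also runs from antigen-presenting cells to T cells, and here those are largely mouse cells, which have no human CD4 or CD8 beta to donate. A little transfer between T cells in both organs might pull the ratio slightly towards one, but it is unlikely to change the comparison.

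Calculate the liver-to-spleen ratio within each mouse, since engraftment and disease severity will vary among the eight animals. Individual ratios will scatter, but they should centre near two. For example, a mouse with 4% double-positive T cells in its spleen should have around 8% in its liver.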